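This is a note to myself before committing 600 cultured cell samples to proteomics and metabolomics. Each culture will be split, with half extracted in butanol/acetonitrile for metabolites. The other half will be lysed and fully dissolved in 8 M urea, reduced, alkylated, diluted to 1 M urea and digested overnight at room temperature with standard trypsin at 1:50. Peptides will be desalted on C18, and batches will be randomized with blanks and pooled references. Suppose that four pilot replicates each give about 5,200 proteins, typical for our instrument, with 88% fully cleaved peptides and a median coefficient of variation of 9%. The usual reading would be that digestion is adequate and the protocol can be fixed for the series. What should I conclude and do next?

Before fixing the protocol, consider whether poor digestion could produce these same pilot numbers. A 9% coefficient of variation would not reveal it alone, since a digest can be reproducibly incomplete. But a substantially failed digest should also leave many missed cleavages and reduce identifications. You have 88% fully cleaved peptides and the usual depth for your instrument, which together are hard to reconcile with that explanation.

Those figures describe only the peptides that reached the detector, so could a sizeable part of the proteome have been lost unseen? That would be plausible if you were digesting a stubborn pellet left by solvent extraction. Here the butanol and acetonitrile go to the other half of the culture, and the protein half dissolves completely. There is no precipitated starting material for trypsin to miss, and no extraction solvent carried into the digest. Some hydrophobic proteins may be underrepresented after dilution, but that is an ordinary limit of the method, and your depth suggests nothing unusual.

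Urea could inhibit the enzyme or carbamylate the peptides. Trypsin is known to work well at 1 M, however, and cyanate formation is mainly a problem with heat or aged solutions. An overnight digest at room temperature is a sensible way to limit it. The lower temperature might slow cleavage, but your cleavage figure already measures the outcome. Adding Lys-C might improve that figure a little, without solving any problem the pilot has shown.

That leaves scale, because four replicates cannot demonstrate stability across 600 samples. More digestion pilots would not demonstrate it either. Drift and carryover arise during the series, where your pooled references and blanks will expose them, and randomization keeps batch effects from lining up with the biology.

None of these alternatives holds up well against what you have, so I am confident that the usual reading is right. Conclude that digestion is adequate, fix the protocol as piloted, and start the series.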